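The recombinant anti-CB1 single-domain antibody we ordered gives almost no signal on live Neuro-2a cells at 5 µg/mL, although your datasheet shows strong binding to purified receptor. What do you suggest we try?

We suggest first staining cells transfected with CB1, because the likeliest explanations are too little surface receptor or an epitope that intact cells don't expose. Binding to purified receptor doesn't establish that an antibody works on live cells.

Compare Neuro-2a with HEK293 cells expressing mouse CB1, human CB1 or empty vector, ideally with an N-terminal tag to confirm surface expression. Stain each live, and also after fixation and permeabilisation with 0.1% saponin.

- If both transfectants stain live, Neuro-2a probably has too little surface CB1, much of which sits inside these cells. Try a PE or Alexa Fluor 647 secondary, or use transfected cells.
- If only permeabilised transfectants stain, the epitope is probably intracellular, and live staining will need a different antibody.
- If only human CB1 stains, you need a mouse-reactive antibody, as Neuro-2a is a mouse line.
- If nothing stains, check detection first. Ordinary anti-mouse or anti-rabbit secondaries won't recognise a single-domain antibody, so use anti-VHH or the matching anti-tag reagent.

Lift cells with EDTA rather than trypsin, stain for 45 minutes on ice and wash briefly. Your 5 µg/mL is already about 330 nM for an unfused domain, so going above 20 µg/mL is unlikely to help.

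If confirmed transfectants remain negative, the antibody may only recognise the purified receptor's conformation, or possibly need the ligand it was purified with. Send us the lot number and plots so we can check whether one was used. If so, preincubate cells with that exact compound at 10 µM and keep it present through staining and washes. Failing that, we can discuss an alternative.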